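In Salmonella lacking the flagellar rod, hook and export inhibitor Flk, selecting for late flagellar export with two copies of the export-switch gene flhB yields both secY mutants and export-pore mutants. The reporter is FlgM, normally exported after hook completion, fused to signal-less β-lactamase, which confers ampicillin resistance on reaching the periplasm. Expecting only mutations in export-switch regulators misses both classes.

The secY mutants very likely send the reporter through the general Sec pathway, bypassing the flagellum. They can make up about half of colonies picked by size, though their overall share isn't established. They also arise with one flhB copy or with Flk intact.

The pore mutants, in fliP, fliQ or fliR, need the hook-length ruler FliK despite having no structure to measure. Restoring Flk inhibits their late export. Most also export early substrates poorly, but normal early export does not exclude a pore mutation. Altered pores may slow FliK, giving it time to flip the FlhB switch, or may instead make that switch easier to trigger.

1. To mask the common flhB mutants, express a second flhB copy. This cuts mutant frequency at least a hundredfold. A workable recipe uses an arabinose-driven copy, with 0.2% arabinose in cultures and plates. Plate 10^9 cells from each of ten independent cultures on bile-salt agar with 15 µg/mL ampicillin. Incubate overnight at 37°C, then replica-plate onto the same medium.
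2. Pick one large and one small colony per culture, or pick randomly to estimate shares. Delete fliP to disable flagellar export, and retest resistance.
3. If resistance persists, set the isolate aside as nonflagellar. Sequence secY and the reporter's upstream junction, where deletions can attach a signal peptide.
4. If resistance disappears, map and sequence the mutation, starting with the flhBAE and fliE–fliR regions. Deleting fliK in the original isolate blocks pore mutants but not mutants lacking FlhB's cleaved domain. Restoring Flk inhibits both, so it cannot separate them. Mutations in fliK itself also arise, so needing FliK does not prove a pore mutation.
5. If a recessive allele keeps recurring, one workable way to find others is to supply the wild-type gene and reselect.

How often Sec escape affects selections with other signal-less reporters, species or secretion systems isn't established, so check whether survivors need the intended exporter. In other ruler-controlled systems, check pore genes without assuming they are responsible.

Screening for Sec escape is unnecessary when selecting for swimming, which periplasmic leakage cannot provide, or when comparing constructed strains from small inocula, which are unlikely to contain rare mutants. If an allele reproduces fliP-dependent resistance in a fresh parent, treat it as flagellar and skip sequencing secY.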